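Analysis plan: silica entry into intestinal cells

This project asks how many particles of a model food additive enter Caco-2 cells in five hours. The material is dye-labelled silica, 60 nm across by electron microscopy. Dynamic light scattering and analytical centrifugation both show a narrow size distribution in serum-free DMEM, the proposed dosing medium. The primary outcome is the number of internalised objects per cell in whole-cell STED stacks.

We will change the dosing medium to DMEM with 10% fetal bovine serum. The sizing data describe only the suspension. Without serum, silica can still form micrometre-sized agglomerates on membranes. These saturate the detectors and cannot be segmented, while reduced excitation loses single particles.

Stock will be freshly diluted to 9 × 10¹⁰ particles/mL, about 18 µg/mL. After five hours at 37 °C, cells will be washed twice and fixed.

Because support for these conditions comes from one lung epithelial line, the main experiment will depend on a pilot coverslip of exposed Caco-2 cells. It must show discrete spots without large surface clumps. Otherwise, we will lower the dose and repeat it. Membrane integrity will be checked by lactate dehydrogenase release.

Stacks will be deconvolved, thresholded by Otsu's method and split by watershed. Only objects wholly within the filled membrane outline will count. Results will be reported as objects per cell in the presence of serum, since a spot may contain several particles and serum-free uptake may be higher.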